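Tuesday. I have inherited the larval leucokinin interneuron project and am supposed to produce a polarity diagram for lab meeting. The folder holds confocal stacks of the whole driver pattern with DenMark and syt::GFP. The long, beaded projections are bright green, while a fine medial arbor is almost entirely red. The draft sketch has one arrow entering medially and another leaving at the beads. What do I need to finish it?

The inward arrow has support, but I cannot yet exclude an outward one beside it. These cells make a peptide, and syt::GFP may be travelling mostly with its dense-core vesicles. Small synapses using clear vesicles could stay dark. I am tempted to treat the green beads as my positive control, but if they are packed with peptide, they say nothing about detecting that other pool.

I will therefore cross in nsyb::GFP and stain both reporter genotypes for leucokinin. I also need membrane-labeled single-cell clones, so that I do not credit this arbor with a neighbor's axon.

If the medial branches carry nsyb::GFP without peptide, I will draw probable input and synaptic output there. If they have DenMark and neither vesicle reporter, I will draw input. A faint, even glow along the primary neurite probably means transport.

The reporter preference is inferred from staining in one cell class, so I will want immunogold electron microscopy to confirm any medial output. For lab meeting, the label reads "input, synaptic output unresolved."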